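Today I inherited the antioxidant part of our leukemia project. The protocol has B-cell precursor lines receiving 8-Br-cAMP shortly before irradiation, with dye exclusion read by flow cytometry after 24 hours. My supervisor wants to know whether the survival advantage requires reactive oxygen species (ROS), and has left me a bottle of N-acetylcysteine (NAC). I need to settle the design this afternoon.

Is there any reason to avoid NAC? There would be with 8-CPT-cAMP, since that pairing causes apoptosis in unirradiated leukemia cells of this type and mimics a loss of protection. My protocol uses 8-Br-cAMP, which does not share that interaction, so NAC stays.

I will run the ordinary layout of vehicle, agonist, NAC and both, with and without irradiation, and verify that ROS drop. After normalizing each viability to its unirradiated partner, I can take weaker protection under NAC as support for a role for ROS.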